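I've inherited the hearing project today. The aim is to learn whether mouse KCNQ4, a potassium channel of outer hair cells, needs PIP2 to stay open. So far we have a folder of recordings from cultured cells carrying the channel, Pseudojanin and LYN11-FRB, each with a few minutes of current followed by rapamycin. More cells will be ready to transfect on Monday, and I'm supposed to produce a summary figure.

Ordinarily I'd normalise each cell to its own baseline, but that conceals anything Pseudojanin did beforehand. It needs no rapamycin to be active, and with anchor it can virtually erase a very PIP2-sensitive current. Other groups' experience is mixed, so I must check KCNQ4 myself.

I'll transfect active and phosphatase-dead versions side by side, each with anchor, and patch fluorescent cells untreated, keeping near-silent ones. Using current divided by capacitance at matched voltages, I'll calculate basal inhibition as 1 − (active mean / dead mean). If that's substantial, it leads my figure, and the ratios describe only the remainder.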